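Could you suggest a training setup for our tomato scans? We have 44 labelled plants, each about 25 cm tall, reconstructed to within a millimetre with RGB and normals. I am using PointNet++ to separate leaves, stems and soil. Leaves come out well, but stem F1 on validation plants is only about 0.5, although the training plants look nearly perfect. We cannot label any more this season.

Search coordinate jitter far beyond your millimetre accuracy: try standard deviations of 0, 2, 4, 8 and 12% of plant height, reaching 3 cm for your plants. Compute normals first, turn clipping off, and redraw Gaussian noise for every training coordinate at each load. Preserve colours, normals, labels and evaluation clouds.

Keep settings that turn plants into blobs. They may gain roughly 0.15 in stem F1, while millimetre noise probably leaves positions easy to memorise. Go higher if validation stem F1 keeps improving, then choose within the plateau. This rests on little evidence, so verify it on untouched plants.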